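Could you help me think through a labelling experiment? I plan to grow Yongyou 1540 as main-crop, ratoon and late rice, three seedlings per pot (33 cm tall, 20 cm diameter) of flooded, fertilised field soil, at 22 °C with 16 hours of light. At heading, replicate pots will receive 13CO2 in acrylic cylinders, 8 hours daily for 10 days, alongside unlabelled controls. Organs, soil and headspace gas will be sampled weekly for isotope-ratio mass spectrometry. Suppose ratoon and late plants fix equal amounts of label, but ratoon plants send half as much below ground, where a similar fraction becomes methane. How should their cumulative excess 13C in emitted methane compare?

I start with the carbon budget. Excess 13C in methane is the label fixed, times the share sent below ground, times the share of that converted and emitted. With the first and last terms alike and the middle one halved, I get half. What else differs between the crops that might not cancel?

My first thought is that ratoon pots contain old roots and stubble, which can supply unlabelled methane. That could shift the isotope ratio considerably, but it drops out when I multiply atom fraction excess by the amount emitted. Twice the methane at half the enrichment carries the same excess 13C. Natural isotopic differences between crops are handled by subtracting each crop's own unlabelled control, and should be small beside a ten-day label anyway.

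Next I wonder whether the methane escapes equally well, since ratoon plants have older roots and regrown shoots. To erase the difference, they would have to emit twice as large a share of the methane formed. With the same cultivar, soil, flooding and temperature, I can imagine a modest shift in transport or oxidation, but I see no reason to expect a doubling.

Finally, weekly sampling could miss a peak, and that error would not cancel if the crops peaked at different times. However, ten days of labelling, followed by gradual exudation and root turnover, should give a broad curve. Interpolation will blur the ratio somewhat, but is unlikely to hide a twofold gap.

So I expect the ratoon plants to emit about half as much cumulative excess 13C in methane as the late plants. I would calculate it as methane flux times atom fraction excess, integrated over the same period from the start of labelling. Neither δ13C nor total methane emission need show that same ratio.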